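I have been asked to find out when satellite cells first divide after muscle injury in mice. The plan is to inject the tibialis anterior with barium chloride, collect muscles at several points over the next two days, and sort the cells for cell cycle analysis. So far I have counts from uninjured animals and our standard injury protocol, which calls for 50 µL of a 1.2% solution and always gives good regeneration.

Early measurements describe only the satellite cells that survive the injection, and volume affects both how many survive and when they divide. Even 10 µL removes about half by 18 hours. Our 50 µL would kill substantially more and delay division, making activation look slow. Good regeneration cannot reassure me, because proliferation evens out by about day four.

I will give every injured muscle 10 µL of 1.2% solution. That is not a proven optimum, so I will pilot at 18 and 48 hours, dividing cells per injured muscle by cells per uninjured muscle to see what fraction remains.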